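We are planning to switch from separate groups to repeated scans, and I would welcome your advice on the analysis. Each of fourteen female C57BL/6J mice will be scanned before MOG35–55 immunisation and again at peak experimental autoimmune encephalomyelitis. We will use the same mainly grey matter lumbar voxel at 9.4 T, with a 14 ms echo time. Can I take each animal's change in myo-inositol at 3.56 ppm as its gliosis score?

No, because glycine overlaps that peak and is abundant in lumbar cord. Its fitted level is about 30% higher at peak disease, so subtracting a baseline will not cancel it. The rise is probably glycine itself, but myo-inositol might increase too.

Include both in the basis set, and fit each visit with and without glycine. Compare the residuals and read the correlation between the two estimates. Reject values with a fit standard deviation above 15%, a usable if unoptimised cutoff, and count the rejections at each visit. Expect to lose most myo-inositol values at the second scan, leaving too few pairs to claim stability.

Is fitting both sure to separate them? It is not. It improves the cord fit, but signal can still be misallocated beneath a perfectly flat residual.

Report the paired increase as probably glycine only if adding it improves the fit and its estimates are reliable and separable at both visits. Otherwise, report the change in the sum, and in either case score gliosis by histology after the final scan.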